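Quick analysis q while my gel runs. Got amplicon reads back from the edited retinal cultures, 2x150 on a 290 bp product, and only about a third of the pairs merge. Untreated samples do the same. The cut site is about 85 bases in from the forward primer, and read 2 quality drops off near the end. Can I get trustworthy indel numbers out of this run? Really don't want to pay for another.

Yes, very likely. Skip merging and analyse read 1 alone, which covers the cut with about 65 bases to spare. Your pairs overlap by only 10 bases, right where read 2 deteriorates, which explains the poor merging in both groups.

Don't use the merged subset, because deletions lengthen the overlap and merge more readily, while insertions shorten it, biasing your numbers.

Run adapter-trimmed read 1 through CRISPResso2 in single-end mode, with the reference trimmed to the region it covers, a mean quality threshold of Q20 to Q30, and the default window of one base either side of the cut. Ignore substitutions so sequencing errors don't count as edits. Process untreated samples identically. You want background indels well below 1% and ideally 10,000 aligned reads per sample.

Check that read 1 consistently starts with your forward primer. If adapters were ligated, orientations will be mixed, so take the reads starting with that primer from both files.

The main blind spot is larger deletions that leave too little sequence to align. If edited samples have more unaligned reads than controls, realign those against the full amplicon. Deletions removing a primer site are invisible either way, so report the result as small indel frequency.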